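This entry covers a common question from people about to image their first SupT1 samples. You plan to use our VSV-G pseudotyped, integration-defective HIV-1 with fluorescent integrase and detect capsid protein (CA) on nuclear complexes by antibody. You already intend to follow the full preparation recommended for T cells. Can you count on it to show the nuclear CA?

Yes, expect strong staining with this virus and cell line, provided you keep both unmasking steps. Dropping either leaves CA mostly inaccessible, although HeLa-derived cells need only one.

1. Once complexes have entered nuclei, apply 15 µM PF74 for 2 hours. Shorter pulses are unproven here.
2. Fix and permeabilize, then immerse in ice-cold methanol for 10 minutes, because the drug alone gives little signal.
3. Assess location, capsid integrity and DNA exposure in PF74-free samples, since the drug can disturb all three.

Proceed with the full preparation.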